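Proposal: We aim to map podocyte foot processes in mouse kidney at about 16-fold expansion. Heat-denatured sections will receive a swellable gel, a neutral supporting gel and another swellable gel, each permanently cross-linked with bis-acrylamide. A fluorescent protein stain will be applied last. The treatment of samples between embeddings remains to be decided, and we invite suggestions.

Review: Each embedding exposes an existing polymer to fresh chain growth. Any reactive groups still hanging from it can be built into the new chains, coupling the networks. Here they are the unused vinyl ends of bis. Coupling probably impedes swelling, and local distortion could be mistaken for variation in foot process width. For kidney, this is a suspicion that needs testing.

I recommend consuming the vinyl ends before each re-embedding, starting from the conditions used for brain. Soak the gel in monomer-free water with 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C, agitating gently. Remove initiator by washing for 30 minutes at 37 °C and 30 at room temperature. Do this after the supporting gel too. Process adjacent sections with and without treatment, and register each to its pre-expansion image to see whether distortion falls.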